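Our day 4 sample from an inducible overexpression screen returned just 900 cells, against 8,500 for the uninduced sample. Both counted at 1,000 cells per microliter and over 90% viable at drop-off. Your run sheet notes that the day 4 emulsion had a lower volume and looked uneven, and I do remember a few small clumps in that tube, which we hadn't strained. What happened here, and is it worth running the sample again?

This was most likely a partial clog in the chip, and yes, it is worth repeating with fresh cells. A low-volume, uneven emulsion is typical of a blockage, and unstrained clumps are the obvious cause. A wetting failure can look similar, but the remedy is also a new run. Fragile induced cells or an overestimated count could have added to the loss, though neither explains the emulsion.

The barcode rank plot is the quickest check. A poorly defined knee supports failed partitioning, while a clean knee at 900 cells suggests that few got through. Deeper sequencing won't recover them, and I'd use those 900 only for a rough look, since they are too few for a screen and may be biased.

Next time, dissociate until you see single cells under the microscope, wash in PBS with 0.04% BSA, and pass through a 30 to 40 µm strainer just before loading. Count after straining and load within 30 minutes. If clumps persist, sort live singlets. Include some uninduced cells again so you can separate batch effects from induction, and keep spare suspension on ice so a bad emulsion can be rerun immediately.

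Ask for the clog to be reported to 10x, with the run sheet and any emulsion photo, as they may replace the reagents.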